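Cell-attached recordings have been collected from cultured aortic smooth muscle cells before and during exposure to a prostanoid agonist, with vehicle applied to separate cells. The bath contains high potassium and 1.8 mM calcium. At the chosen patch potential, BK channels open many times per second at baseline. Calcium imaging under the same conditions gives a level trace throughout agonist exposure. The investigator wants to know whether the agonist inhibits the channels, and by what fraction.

Begin with what produces the trace. Each open channel contributes one step of current, so the current level tells us how many channels are open. If the record spends time t_j with j channels open, out of a total time T, the average number open is NPo = Σ(j × t_j)/T.

That average depends on voltage, cytosolic calcium and regulation by the receptor. At fixed voltage, write it approximately as A(c) × (1 − f), where A(c) is uninhibited activity at calcium concentration c, and f is fractional inhibition. The ratio of treated to baseline activity is then (1 − f) × A(c during)/A(c before).

When an agonist mobilizes calcium, A increases and can conceal f, especially if resting openings are scarce. In that case, one first holds calcium high with ionomycin. Here, however, the calcium trace stays level, so the two A terms cancel. Baseline openings are also frequent enough for a decrease to show. The ordinary before-and-after comparison therefore gives f, and ionomycin is unnecessary.

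1. Select stable baseline and agonist periods from each patch at the same pipette potential. Start with three to five minutes each, and check that successive segments agree.
2. Identify the closed level and the unitary current. Confirm that the unitary amplitude is unchanged, since the cell's own membrane potential is not clamped.
3. Total the time spent at each open level, and calculate NPo for both periods.
4. Calculate f = 1 − NPo(agonist)/NPo(baseline) for each patch. The unknown number of channels cancels within the pair.
5. Repeat the calculation over matching periods in the vehicle recordings to estimate rundown.
6. Compare agonist with vehicle, counting each cell once, and report the difference with its uncertainty.

A decrease beyond that seen with vehicle supports inhibition by the agonist under these recording conditions.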